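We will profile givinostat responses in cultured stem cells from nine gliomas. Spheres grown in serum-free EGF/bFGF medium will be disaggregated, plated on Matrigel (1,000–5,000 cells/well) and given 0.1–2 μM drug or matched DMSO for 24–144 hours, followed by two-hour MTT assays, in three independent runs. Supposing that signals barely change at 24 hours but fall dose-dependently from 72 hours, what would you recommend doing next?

Consider what one of your cells goes through. It is pulled from a sphere, settles on laminin-rich Matrigel and spreads over the next few hours, still bathed in EGF and bFGF without serum. Givinostat enters and raises histone acetylation within hours, but altered transcription takes longer to become arrest or death. At 24 hours the cell can still reduce MTT much as its untreated neighbours do. By 72 hours, missed divisions and cell losses have accumulated, so your time course is what an HDAC inhibitor should produce.

Could attachment have changed the cell enough to mislead you? Matrix signals and easier drug access may shift its sensitivity relative to a sphere. However, glioma stem cells generally retain their stem-like properties on such matrices in this medium, and the vehicle cells share the same surface. To overturn the result, attachment would have to create the drug response, whereas a modest shift in potency is much more likely. Monolayers also give the cells more even access to drug and MTT, so I would keep this format.

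By day six, a vehicle cell in the densest wells may be crowded and short of growth factors. That would tend to understate inhibition at the last time point, and it would not explain a dose-dependent fall already present at 72 hours.

I would accept this as a delayed, dose-dependent reduction in viable cell mass and move on to its cause. Fit curves for each of the nine cultures at 72 hours and at later times while controls are still growing. Then use doses around each IC50 at 48 to 72 hours for direct cell counts, EdU incorporation and annexin V or cleaved caspase-3, which will separate arrest from death and check the metabolic readout. Follow with drug washout and limiting-dilution sphere formation to learn whether the survivors can still self-renew.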